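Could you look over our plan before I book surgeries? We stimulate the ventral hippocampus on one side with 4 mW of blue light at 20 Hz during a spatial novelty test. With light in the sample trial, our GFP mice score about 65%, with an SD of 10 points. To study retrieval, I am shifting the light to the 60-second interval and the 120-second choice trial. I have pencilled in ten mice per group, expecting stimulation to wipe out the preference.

These scores come from a brief spell of unrewarded curiosity. Your earlier flashes ended before that spell, but the new ones will overlap it and can leave even GFP mice at chance. Distraction is the suspected reason, though evidence is sparse.

Budget for a control mean of 50–55%. Shield the implant and connector, and habituate the animals to flashing away from the maze, without assuming that either will work.

Before booking the main cohort, run separate groups of tethered, opsin-free mice with no light, sample light, and your new timing. Continue only if the new timing leaves preference clearly above 50%.

Use that group's mean and SD in n ≈ 16 × SD²/(mean − 50)², which assumes complete abolition, 80% power and a two-sided 5% level. At 55% with your SD, you need 64 per group, far beyond your ten.

If preference vanishes, consider object recognition or rewarded alternation, which probe somewhat different processes. In the final analysis, check each schedule's controls against chance first. Should all groups sit there, report an assay failure.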